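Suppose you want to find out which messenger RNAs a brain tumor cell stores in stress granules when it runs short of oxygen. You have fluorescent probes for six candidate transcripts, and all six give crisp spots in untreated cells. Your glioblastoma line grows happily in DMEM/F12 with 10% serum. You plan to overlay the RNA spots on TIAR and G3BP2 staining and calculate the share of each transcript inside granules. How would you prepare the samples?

Most of us would carry the dish straight from the incubator to the hypoxia chamber. But that medium holds about half a millimolar sodium pyruvate, and pyruvate can stop hypoxic granules from forming. You could dismiss all six transcripts when they simply had no granules to enter. Bubbling nitrogen through the medium won't help, because the pyruvate is still there.

So, an hour ahead, wash the cells into high-glucose DMEM that has glutamine but lacks pyruvate. Keep the serum, and change your normoxic dishes too. When the hour is up, remove half the liquid, flush for ten minutes to get under 1% oxygen, and give this established line two hours, reflushing midway. Fix right away, since granules vanish within half an hour in air. Check that you have plenty of double-stained cytoplasmic foci, and only then divide each transcript's spots inside granules by its total cytoplasmic spots.

We don't know how widely this effect holds, so first try the old medium, the new one, and the new one with 1 mM pyruvate, each with and without hypoxia.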